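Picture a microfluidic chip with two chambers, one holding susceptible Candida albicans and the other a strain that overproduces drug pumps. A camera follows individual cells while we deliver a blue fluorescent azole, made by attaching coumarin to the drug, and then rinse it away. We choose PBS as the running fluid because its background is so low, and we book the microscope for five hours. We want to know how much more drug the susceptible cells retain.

What will you see? Quite possibly two dark chambers. Buffer is fine for loading rhodamine 6G, but this azole can fail to label either strain there, and putting glucose in the reservoir will not fix it. The strains become distinguishable in rich medium, probably because growing cells are making ergosterol, the process that azoles inhibit.

So grow the cells in YPAD for two hours at 30 °C, and then perfuse 1 µM probe in YPAD for about two hours. Switch to PBS only to rinse and image. Subtract background from cell intensity, and believe a dark chamber only if the susceptible one is bright.

Now, resist using all five hours. You are dosing these cells with an antifungal, and a late surge in brightness may mean that their membranes have become leaky. Rinse replicate chambers at successive times, include a less potent enantiomer, and compare strains before the two probes part company.

Neither mechanism has been demonstrated directly, so check your chip with both strains in buffer, buffer with 2% glucose, and YPAD.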